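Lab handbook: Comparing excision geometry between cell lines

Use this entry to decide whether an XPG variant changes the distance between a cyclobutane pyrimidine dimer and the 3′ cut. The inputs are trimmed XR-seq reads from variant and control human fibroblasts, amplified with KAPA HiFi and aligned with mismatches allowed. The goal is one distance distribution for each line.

1. Retrieve the three reference bases beyond each read's 3′ end, respecting strand. Fragments lacking the adapter can amplify by mispriming on adapter-like insert bases, which trimming removes. These shortened reads align perfectly, so unequal contamination can imitate a variant's effect.

2. For each library and length, divide the fraction of flanks matching the adapter's first three bases by the product of those bases' background frequencies. Enrichment concentrated around 20–24 nucleotides suggests mispriming. Without enrichment, skip filtering.

3. Otherwise, discard matching reads at all lengths in both lines. This step matters most, because false and genuine lengths overlap and a size cutoff cannot separate them. Never extend the reads, since their true ends are unknown.

4. Exclude matching background sites too, because the filter removes roughly 1–2% of real cuts.

5. Locate lesions using reads whose sole mismatch is cytosine to thymine, the mark of deamination. Any excess 1–3 nucleotides from the 3′ end should have shrunk, leaving most at 4–10. Compare the lines using these filtered distances.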